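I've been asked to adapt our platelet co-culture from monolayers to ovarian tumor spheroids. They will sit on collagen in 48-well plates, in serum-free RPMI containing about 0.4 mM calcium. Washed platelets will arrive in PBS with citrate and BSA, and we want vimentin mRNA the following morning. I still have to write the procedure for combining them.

Two preparations with different needs will share one liquid, and the more excitable one loses its protection on mixing. In such an arrangement, the liquid may provoke a reaction that was meant to await the partner, leaving less for the encounter being studied.

On carcinoma monolayers in DMEM, calcium can reduce platelet-induced EMT gene expression, probably by permitting activation before contact. My platelets will also leave citrate for free calcium, although there is much less of it. I don't know whether it's enough to matter. If it is, I might credit a feeble response to spheroid architecture.

The check is to titrate EGTA, adding it immediately before platelets at 2 × 10⁷/mL. I mustn't copy the DMEM dose. There, 2 mM roughly matches the calcium and can enhance vimentin induction, whereas more than 3 mM can nearly eliminate it, and even that comes from one line. Here, 2 mM would be a fivefold excess.

I'll try 0, 0.2, 0.3, 0.4, 0.55 and 0.8 mM, with buffer and 20 ng/mL TGF-β controls at each, and rinse and harvest at 18–20 hours. A real benefit should appear as greater platelet induction with both controls unchanged. I'll reject any dose that loosens or detaches the spheroids, and only then assess how responsive they are.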